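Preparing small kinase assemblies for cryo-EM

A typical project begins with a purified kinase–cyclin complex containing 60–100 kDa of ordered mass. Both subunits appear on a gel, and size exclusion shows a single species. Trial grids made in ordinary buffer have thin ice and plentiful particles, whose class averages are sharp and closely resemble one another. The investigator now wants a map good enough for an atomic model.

Sharp averages do not guarantee a usable reconstruction, which requires many different views. These complexes can adopt almost one orientation, probably by adhering to the air–water interface, and the density then stretches along the viewing axis. Tilting by θ recovers only a fraction sin θ of Fourier space from a single view and increases effective ice thickness. Orientation is therefore best corrected in the specimen.

Combine protein at about 0.4 mg/mL with 200 µM of a lysine-rich additive peptide on ice. The known example is 21 residues long, carries a charge near +4 and lacks aromatics. Similar peptides should be regarded as untested. Apply 4 µL to plasma-cleaned R1.2/1.3 holey gold at 5 °C and 100% humidity, blot for 1–2 seconds and vitrify.

Because the evidence is narrow and the best dose unknown, freeze an untreated control too. Reconstruct at least 500 movies from each, comparing angular coverage and directional resolution. Reserve long collections for grids giving broad coverage without streaking. Resolution near 2.3 Å may then be attainable, although it can require tens of thousands of movies.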